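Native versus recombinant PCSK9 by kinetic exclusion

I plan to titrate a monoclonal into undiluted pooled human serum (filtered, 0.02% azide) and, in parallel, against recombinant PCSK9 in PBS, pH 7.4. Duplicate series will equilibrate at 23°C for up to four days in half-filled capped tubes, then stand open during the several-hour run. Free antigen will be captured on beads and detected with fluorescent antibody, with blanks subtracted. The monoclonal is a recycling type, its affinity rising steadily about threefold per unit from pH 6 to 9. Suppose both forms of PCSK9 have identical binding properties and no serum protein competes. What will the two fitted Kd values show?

Let's follow the PCSK9 from serum to signal. Some may stick to filters or tubes, but that mainly changes its active concentration, which we can fit. The beads sample a small fraction of free antigen too briefly to disturb most complexes, and blanks remove background. Neither step should create much of a Kd difference.

Now let's follow the liquid in which it binds. PBS holds pH 7.4 with nonvolatile phosphate, whereas serum depends heavily on bicarbonate and dissolved carbon dioxide. That gas escapes during pooling and filtration, then into the headspace, and finally into the room from our open tubes. Capping limits the loss but restores nothing, and azide doesn't help. We should expect roughly pH 8 to 8.5.

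Is that enough to matter? At threefold per unit, a rise of 0.6 to 1.1 units tightens binding about two- to threefold. Less antigen stays free, less reaches the beads, and the fit returns a lower Kd. Slowly dissociating complexes may lag behind the final drift, but much of the rise precedes the run. Duplicates will share the bias.

So we should see native PCSK9 apparently binding roughly two to three times more tightly than recombinant, although their binding properties are identical. To prevent this, we can add concentrated HEPES to about 50 mM, adjust to pH 7.4 at 23°C, match the buffer arm, and check pH in spare tubes before and after the run. With pH held equal, the Kd values should agree.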